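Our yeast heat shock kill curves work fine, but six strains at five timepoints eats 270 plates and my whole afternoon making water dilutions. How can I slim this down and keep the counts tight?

Switch to multichannel dilutions in a 96-well plate and count drips instead of whole spread plates. Put 180 µL of water in each well and carry 20 µL through four or five tenfold steps, all six strains at once. Mix ten times and change tips at each step, since carryover inflates counts.

Place 10 µL from each dilution along one edge of a square YPD plate, then tilt it so the drops run in parallel tracks. With two strains per plate in triplicate dilution series being too crowded, give each strain's series its own half plate. That makes 45 plates for triplicates, or about 15 once you know the single best dilution to run. Dry the plates well first so tracks don't merge.

Count while colonies are small, and recheck a day later because heat-shocked survivors come up late. Aim for at least 100 colonies summed across replicates, which gives about 10% counting error. Put extra replication into time zero, since every survival value depends on it.

If you only have round plates, 10 µL spots work too, at about 10 to 30 colonies each. For the harshest timepoints, keep spreading 100 µL, as drips lose tenfold in sensitivity. Run one strain both ways the first time to confirm agreement.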